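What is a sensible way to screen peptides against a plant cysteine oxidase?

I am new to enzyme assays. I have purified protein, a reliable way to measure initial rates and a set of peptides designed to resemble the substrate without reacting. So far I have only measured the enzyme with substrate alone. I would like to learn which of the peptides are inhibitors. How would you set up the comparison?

Most people would first incubate enzyme with each candidate to catch slow binders, then add substrate. With Arabidopsis PCO4, unreactive mimics used this way can push the rate to several times that of a matched control. A real inhibitor can then appear to activate. Incubating the vehicle control equally long doesn't fix this, since only enzyme exposed to the mimic gets the boost.

Instead, mix candidate with substrate and deliver them to the enzyme together. Keep candidate-first wells as a separate test, with vehicle and an unrelated peptide in both layouts.

Divide each initial rate by the vehicle rate for its layout. Your hits are those that fall below one, beyond control noise, when delivered together with substrate. Confirm them across several doses using that same layout. If the ratio rises with preincubation, suspect priming, and if it falls, suspect slow inhibition.

The evidence is limited to purified PCO4 and mimics of one substrate. For a related oxidase, try both layouts on a few candidates first. If they agree, preincubation is reasonable.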